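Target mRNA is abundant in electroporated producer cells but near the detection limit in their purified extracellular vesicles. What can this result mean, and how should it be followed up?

Most likely the transcript is poorly packaged, as is common for mRNA. Alternatively, you harvested at the wrong time, lost material during purification or extraction, or are detecting plasmid in the cells. After plasmid nanoelectroporation, EV mRNA can peak around 8 hours and fall while cellular mRNA stays high, so late harvests can miss or dilute it. Your system may differ.

First, repeat the RT-qPCR with DNase, no-RT controls and an RNA spike added at lysis. A no-RT signal means DNA, while poor spike recovery calls for carrier or inhibitor cleanup. Then measure particles and target in the medium and each fraction, collecting and replacing the medium at 4, 8, 12, 16 and 24 hours. If loading peaks early, collect from the pulse and stop sooner. Target that resists RNase until detergent is added is probably vesicular, so if purification loses it, change the isolation method.

If recovery is good but copies per particle stay low throughout, loading is the limit. Try an RNA-binding tether such as MS2 coat protein fused to CD63, with matching hairpins in the transcript.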